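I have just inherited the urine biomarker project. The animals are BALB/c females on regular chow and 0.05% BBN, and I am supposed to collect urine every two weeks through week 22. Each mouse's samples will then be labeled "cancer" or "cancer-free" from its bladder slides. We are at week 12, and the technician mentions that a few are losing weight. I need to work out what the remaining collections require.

Most cancers in these females grow in the renal pelvis or ureter, affecting roughly nine in ten evaluable mice by weeks 17–20, whereas under a fifth get bladder cancer. My thin mice therefore probably have invasive upper tract carcinoma, and bladder slides would label them cancer-free.

I will section both kidneys and whole ureters alongside every bladder, including from animals found dead. Early deaths are likely, so I will collect final urine around week 17. I won't switch feed, which could move the tumors. These rates are tentative, so I'll check them against my first necropsies.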